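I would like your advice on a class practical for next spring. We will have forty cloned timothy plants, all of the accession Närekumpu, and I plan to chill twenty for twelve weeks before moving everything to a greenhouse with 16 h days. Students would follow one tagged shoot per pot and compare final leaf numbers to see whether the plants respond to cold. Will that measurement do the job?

It will. With most timothy accessions grown as greenhouse clones, I would send you to heading dates, because their leaf totals stay nearly level even when cold strongly promotes flowering. Närekumpu is one of the exceptions. Its leaf number does fall with chilling, so the ordinary cereal test suits your class.

Assign vegetative plants of similar size to the two groups at random. Tag the main tiller in each pot and mark its leaves before treatment begins. Chill one group at 6/4 °C in 8 h days, and hold the other at 20/15 °C in 12 h days, keeping up the leaf record in both.

Move all forty into your 16 h days at 20/15 °C on the same date, with the pots intermixed. Have the students mark new leaves weekly through to the flag leaf, so that withered ones are not lost from the total. Any unfinished shoot should be reported separately as a minimum count.

Subtract the chilled mean from the control mean, attach a standard error, and have the class read the reduction as the vernalization response.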